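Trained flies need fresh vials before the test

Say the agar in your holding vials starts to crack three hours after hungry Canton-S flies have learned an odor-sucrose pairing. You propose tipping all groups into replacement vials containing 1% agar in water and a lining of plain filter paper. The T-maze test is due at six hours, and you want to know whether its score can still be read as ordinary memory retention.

Yes, it can. A stay in an agar vial weakens learned approach in hungry Canton-S when the vial supplies sucrose, and a few minutes is enough. Your replacements contain only agar, water and paper, so the flies will not meet their reward again.

Transfer all groups gently and test on schedule. Calculate rewarded-odor choices minus other-odor choices, divided by all choices, and average pairs of groups trained with opposite odors rewarded. Report the result as six-hour memory in the usual way.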